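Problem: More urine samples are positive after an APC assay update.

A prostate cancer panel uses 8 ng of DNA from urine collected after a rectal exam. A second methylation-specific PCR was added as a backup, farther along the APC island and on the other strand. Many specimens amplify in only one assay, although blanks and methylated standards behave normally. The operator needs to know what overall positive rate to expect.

Expect substantial disagreement. The assays sample different scarce molecules, and a rectal exam does not prevent dropout. Accept either signal, since demanding agreement discards real detections.

From the individual positive fractions a and b, calculate the independence value U = a + b − ab. Forecast M + 0.7(U − M), where M is the larger fraction. Calculate cancers and controls separately, because false positives also accumulate. The factor 0.7 allows for shared tumor shedding but has limited support, so check it against urine from patients with known diagnoses.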